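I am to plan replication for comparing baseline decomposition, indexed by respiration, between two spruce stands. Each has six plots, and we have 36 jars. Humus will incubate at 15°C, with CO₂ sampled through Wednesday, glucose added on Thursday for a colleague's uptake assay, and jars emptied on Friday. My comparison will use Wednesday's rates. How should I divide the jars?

Glucose and respiration together make me pause, since a treatment can distort the step that generates a readout. A drug blocking protein disposal, for instance, can unexpectedly reduce a protein by lowering its messenger RNA. Sugar can similarly depress native CO₂ while gross nitrogen mineralisation rises, probably by offering microbes another fuel.

That requires the sugar to be present during measurement, and Thursday's addition cannot affect Wednesday's rates.

All 36 jars can therefore go to ordinary respirometry, three per plot. I will match moisture, express CO₂ release per gram of soil carbon, average each plot's jars, and compare the stands with six replicates each.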